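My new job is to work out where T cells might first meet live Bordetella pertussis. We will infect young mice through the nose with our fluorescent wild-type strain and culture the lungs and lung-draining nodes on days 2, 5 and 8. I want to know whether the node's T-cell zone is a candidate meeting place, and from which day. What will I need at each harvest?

I need bacterial positions as well as colonies. By plating alone I could name the wrong meeting place, because day 5 nodes can give colonies in the hundreds per mouse, or around a hundred, from some toxin-producing strains that appear in sections only on the capsule and the tissue around it. Digesting nodes for flow cytometry won't rescue me, since bacteria could stick to lymphocytes during preparation.

Each harvest therefore needs a matched set of nodes for cryosections. I'll confirm that recovered colonies still fluoresce, then use CD3, B220 and DAPI staining to map the tissue. Across fully tiled sections, I'll count bacteria in T-cell zones separately from those in follicles, at the capsule and outside.

Rare interior bacteria could matter greatly here. I'll cut at several levels and multiply each day's colonies per node by the share of the node I have viewed. If that predicts merely one or two sightings, I owe the question more sections.

I'll list the T-cell zone as a candidate from the first day I see intact bacteria within it, citing the matched cultures for viability.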